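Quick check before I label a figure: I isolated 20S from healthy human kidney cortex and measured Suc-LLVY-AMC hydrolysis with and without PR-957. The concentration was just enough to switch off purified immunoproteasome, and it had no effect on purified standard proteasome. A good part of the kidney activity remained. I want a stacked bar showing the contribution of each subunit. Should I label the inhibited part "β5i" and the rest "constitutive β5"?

Best answer: Your sample is kidney, where β1–β2–β5i intermediate proteasomes occur. They need more PR-957 than immunoproteasomes, so your "β5" bar may include surviving β5i. Titrate purified β1–β2–β5i and standard proteasome from 10 nM to 10 µM under matched conditions, then repeat your assay at the dose that fully blocks the former and spares the latter. Those curves also check the sensitivity difference, which is unvalidated in tissue. Without that reference, use the highest dose sparing standard proteasome, label the inhibited part "minimum β5i", and leave the remainder unassigned.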